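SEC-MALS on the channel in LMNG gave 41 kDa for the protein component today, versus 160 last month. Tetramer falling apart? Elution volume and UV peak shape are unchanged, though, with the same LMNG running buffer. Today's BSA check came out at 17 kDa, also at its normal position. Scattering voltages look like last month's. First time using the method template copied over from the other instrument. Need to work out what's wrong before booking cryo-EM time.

Your tetramer is almost certainly fine, and the copied template is the likely culprit. BSA should be 66.4 kDa, so it reads 3.9 times too low, and 160 divided by 41 is also 3.9. Correcting by that factor puts the channel back at 160 kDa. Dissociation should also have changed the elution and lowered the scattering.

The first suspect is the light scattering calibration constant, which is specific to each instrument, scales mass directly and may have come across with the template. Next is the concentration scaling, meaning the UV response in AU per volt, the flow cell path length or the RI calibration constant. Then check dn/dc and extinction coefficients, including their units. Use about 0.185 mL/g for protein, 0.667 mL/(mg cm) for BSA at 280 nm, and last month's values for the channel and LMNG.

The quickest way to find it is to open last month's file beside today's and compare those fields, looking for a roughly fourfold difference. The calculated mass under the BSA peak also helps. If both UV and RI give about what you injected, blame the scattering constant. If one is several times off, the problem is that detector's scaling or its sample constant.

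Restore this instrument's values and reprocess today's data, with no need for more sample. Also restore or redo the normalisation, interdetector delays and band broadening, and check the laser wavelength, since those travel with templates too. BSA monomer should come within about 5% of 66.4 kDa. If the settings match and it still reads low, run fresh BSA with the old method, then recalibrate according to the manufacturer's procedure if needed.

Once BSA is right and the channel reads about 160 kDa across its peak, book the cryo-EM time. Report the reprocessed mass rather than the hand-scaled one, and save the corrected template under this instrument's name.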